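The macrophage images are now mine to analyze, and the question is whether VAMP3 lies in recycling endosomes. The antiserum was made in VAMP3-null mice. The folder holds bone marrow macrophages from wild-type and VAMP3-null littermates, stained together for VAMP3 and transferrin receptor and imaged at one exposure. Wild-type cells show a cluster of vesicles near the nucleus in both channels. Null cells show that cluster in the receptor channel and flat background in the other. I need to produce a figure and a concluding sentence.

A hurried verdict of "possibly another VAMP" would understate what these images show. That doubt belongs to cases where a serum might be binding a relative in the same compartment, especially when the cells contain little target. Immunizing a knockout gives no protection against that, since animals can make antibodies to relatives they still express.

Here, though, the null macrophages have lost the staining. They are the same cell type from littermates, they went through the same procedure, and they retain the other VAMP genes. Their receptor channel shows that the compartment is still there. If a relative were supplying the signal, I should see it in those cells. I can therefore attribute the staining to VAMP3 and do the ordinary analysis, with no need for family-wide blots or serum adsorption.

1. I will work from the raw files and apply the same criteria for focus and saturation to both genotypes, because blurred or clipped images distort overlap measurements.
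2. I will outline cells using the receptor channel, so that VAMP3 brightness does not influence which ones I choose.
3. I will subtract background by one rule throughout and check channel alignment as usual. The null cells give me a sensible threshold for the VAMP3 channel.
4. For each wild-type cell, I will divide the above-threshold VAMP3 intensity within receptor-positive structures by the total above-threshold VAMP3 intensity. This gives the fraction associated with that compartment.
5. I will summarize the values by mouse, since cells from one preparation are not independent replicates.
6. I will show both genotypes side by side, with separate channels, merged images, scale bars and identical display ranges.

Provided the measurements bear out the visible overlap, my sentence will read: "VAMP3 localizes to perinuclear, transferrin receptor-positive recycling endosomes in mouse bone marrow macrophages." I can start on the outlines this afternoon.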